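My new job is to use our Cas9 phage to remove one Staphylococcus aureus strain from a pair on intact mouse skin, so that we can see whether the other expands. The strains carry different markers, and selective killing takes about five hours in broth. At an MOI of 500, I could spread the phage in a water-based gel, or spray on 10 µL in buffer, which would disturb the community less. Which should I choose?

The gentler option is attractive, but this removal tool runs on the target's own metabolism. Tools like that can stall when the environment changes before the cell has finished its part. The targeted strain must produce Cas9 and guide RNA, and the spray gives it about 15 wet minutes for a five-hour process. If it survives, its neighbor gains no room, and I might wrongly decide that the two don't compete.

Plain liquid can give no detectable killing on skin even at this MOI, probably because dried cells express the payload poorly, however well the phage has adsorbed. The evidence is narrow, and gel may also help through contact, but either explanation favors gel.

I'll fold 10 µL of stock into about 40 µL of sterile hydrogel without antimicrobials, having checked it against the phage and both strains. A pilot should tell me whether it stays wet for five hours or needs a non-absorbent cover. Because moisture could itself shift the balance between strains, I'll include non-targeting and phage-free gels, and judge both removal and expansion against the non-targeting gel.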